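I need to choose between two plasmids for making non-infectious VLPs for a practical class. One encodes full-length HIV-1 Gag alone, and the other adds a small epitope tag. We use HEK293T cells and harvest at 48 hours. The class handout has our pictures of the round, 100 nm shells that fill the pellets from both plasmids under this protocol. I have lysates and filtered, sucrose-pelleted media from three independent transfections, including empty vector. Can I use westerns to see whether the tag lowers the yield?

Yes, westerns will answer this. A pellet band can mislead when a construct's ability to assemble is unknown, because defective Gag may be released in sedimenting material without forming particles. Your pictures show that both constructs make proper shells in these cells under this protocol, so you can go straight to comparing amounts.

1. Confirm that the pellets came from equal volumes of medium and were resuspended in equal volumes. Correct for any differences.

2. Load the same fraction of every pellet, and a fixed fraction of every lysate. Keep the tagged, untagged and empty-vector samples from each transfection on one blot.

3. Probe everything with the same anti-Gag antibody, choosing one whose epitope is unaffected by the tag. Check lysate loading with a total-protein stain.

4. Include a dilution series of the untagged sample to confirm that the bands lie within the linear range. Dilute and rerun any that saturate, since saturation would hide a real difference.

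5. Subtract local background from each band, and check that the empty-vector lanes are clear at the position of Gag.

6. Calculate relative yield as 100 × tagged pellet / untagged pellet. This tells you how much material each dish provides.

7. Calculate relative release as 100 × (tagged pellet/lysate) / (untagged pellet/lysate). This adjusts for how much Gag the cells contain.

8. Work out both values separately for each transfection, and report all three replicates with their mean and spread.

Lower yield with similar relative release points to lower expression from the tagged plasmid. If both values fall, the tagged protein is released less efficiently. If the differences are small compared with the variation between transfections, and both plasmids supply enough for the class, choose whichever makes detection easier for your students.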